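A fungal biotechnologist would naturally assume that a superior enzyme secretor will stand out at any age. Yet some improved Trichoderma variants look ordinary as germlings and can be picked out after days of induction. Their altered processes probably matter only when secretion is in full flow.

A physiologist may equally expect cold and short days to send Syrian hamsters promptly into hibernation. With ample food they wait months, because shortage is a major trigger. Both investigators risk recording an ability as absent without ever having called on it.

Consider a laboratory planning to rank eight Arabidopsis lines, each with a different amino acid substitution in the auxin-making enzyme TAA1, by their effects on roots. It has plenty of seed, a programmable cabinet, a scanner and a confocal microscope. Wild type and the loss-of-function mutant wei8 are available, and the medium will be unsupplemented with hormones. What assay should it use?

The ranking depends on small differences in function, which tend to vanish when nothing taxes that function. Horizontal plates under steady light would resemble the early harvest and the generous ration. They leave even wei8 roots about normal in length, so damaging substitutions would be ranked as harmless.

Neither fungus nor hamster supplies the fix, which is an unexplained property of these seedlings. Vertical plates, held in darkness for three days and continuous light for four, expose strong gravitropic failure and meristem degeneration in wei8. Grow all lines that way at about 22 °C, with both controls on each plate. The size of the effect is poorly documented, so confirm the separation locally, then rank by downward distance over root length and by the fraction of degenerated meristems.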